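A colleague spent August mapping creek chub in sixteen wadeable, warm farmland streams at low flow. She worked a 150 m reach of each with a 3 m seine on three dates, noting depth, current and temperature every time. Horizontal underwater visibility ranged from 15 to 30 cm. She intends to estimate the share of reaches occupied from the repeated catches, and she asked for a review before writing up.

Seining was the right choice. A short seine becomes the weaker option when open-water minnows can be seen and identified underwater. In that case snorkeling often detects them two to three times as frequently, and it can keep an edge down to about 1 m of visibility. Here visibility never exceeded 30 cm, so a snorkeler could hardly have seen a chub. She should go ahead and fit an occupancy model to the three visits, letting detection depend on clarity, depth, current and temperature, and report the estimate with its interval.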